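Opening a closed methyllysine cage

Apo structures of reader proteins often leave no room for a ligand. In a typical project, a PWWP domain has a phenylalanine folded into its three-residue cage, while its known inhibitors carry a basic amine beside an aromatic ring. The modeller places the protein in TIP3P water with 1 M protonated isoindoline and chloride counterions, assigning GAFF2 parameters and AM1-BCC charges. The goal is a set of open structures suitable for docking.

Success depends on having free probes available to the cage. Although like charges might be expected to ensure this, simulated isoindolinium can π-stack enough to mix unevenly, probably helped by counterion screening. Opening may then be undersampled. Allow for a correction from the outset.

1. Simulate the unmodified mixture briefly. Measure cluster sizes and the ring-centre radial distribution function, g(r). Enduring stacks with a strong maximum around 3.5–6 Å signal aggregation.
2. Where this occurs, hold an uncharged dummy atom at the centre of every probe's aromatic ring.
3. Between dummies, apply U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6], using Rmin = 12 Å and ε = 0.0001 kcal/mol. Amber expects Rmin/2, so write 6 Å. The penalty is about 53 kcal/mol at 4 Å but only 0.4 at 6 Å, which excludes stacks while barely affecting distant probes.
4. Remove the dummy's Lennard-Jones interactions with all other types, for instance through changeLJPair in ParmEd. Otherwise, combining rules make it repel both water and the cage.
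5. Verify that g(r) loses its stacking maximum and levels out near one.
6. Collect ten 20 ns replicas as a starting budget, discarding the first 10 ns of each, or more if mixing is incomplete. Run a neutral probe such as pyrimidine separately, because different probes can reveal different conformations.
7. Cluster by cage side-chain RMSD. Closed states usually predominate, so examine small clusters too, judging openness by volume, cross-cage distance and eye. Dock known inhibitors, aiming for poses within 2 Å RMSD of experiment.

The evidence for aggregation is qualitative and confined to one probe and force field, and it does not establish how real solutions behave. Let the pilot decide, and recheck the parameters for any other probe. Leave the dummies out if mixing is already even or self-association is the question. They can also prevent several probes from occupying one pocket together.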